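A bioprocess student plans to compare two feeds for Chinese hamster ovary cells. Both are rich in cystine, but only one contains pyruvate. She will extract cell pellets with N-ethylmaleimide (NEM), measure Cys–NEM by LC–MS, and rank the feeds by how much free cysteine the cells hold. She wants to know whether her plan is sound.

**Does Cys–NEM measure free cysteine?**
It measures chemically available cysteine, including any released from reversible adducts during handling.

**Why might that matter?**
In bile duct cancer cells with high cystine uptake, pyruvate binds cysteine in an adduct that NEM extraction depletes, possibly masking lower free cysteine. Her hamster cells might behave similarly.

**What should she change?**
She should keep NEM and match pyruvate. If the feeds must differ, she should also measure the adduct and triose phosphates in parallel NEM-free extracts, treating cysteine's irreversible triose phosphate conjugates as supporting evidence only.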